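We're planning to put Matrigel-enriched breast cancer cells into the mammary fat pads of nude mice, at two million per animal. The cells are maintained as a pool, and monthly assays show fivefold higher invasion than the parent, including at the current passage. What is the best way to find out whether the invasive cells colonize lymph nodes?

Most people would ask whether the trait has faded in culture, but your current assay answers that.

My concern is that a pool will proliferate under new conditions, where any better-adapted members can crowd out the others. In cultures expressing a DNA base editor, even permanent edits can become scarcer, possibly because cells with little editor activity grow faster. Here, residual parental-like cells could fill the nodes, and you would overrate the invasive cells' ability to colonize.

Months of high invasion are compatible with many such cells, and they can form nearly every lesion. Identify a marker separating the populations first, trying DNA-content cytometry with copy-number confirmation. Record the selected fraction in the suspension you inject. Then collect each primary tumor and involved node unfixed, and compare its selected fraction, excluding mouse nuclei, with that baseline. Claim colonization by the selected cells only where you find them.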